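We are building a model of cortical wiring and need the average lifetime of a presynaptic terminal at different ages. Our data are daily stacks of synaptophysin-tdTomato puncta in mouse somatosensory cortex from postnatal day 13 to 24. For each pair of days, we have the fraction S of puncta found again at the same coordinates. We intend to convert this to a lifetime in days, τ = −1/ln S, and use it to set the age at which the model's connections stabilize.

These are vesicle clusters in immature axons, sampled once a day although they can move, split and merge within minutes. Consider what that does to S.

Let s be true daily survival and m the probability that a survivor leaves its matching radius. Ignoring chance matches, splits and merges, S = s(1 − m), so

1/τ = −ln s − ln(1 − m).

Even immortal puncta therefore acquire a finite lifetime. Because travel decreases with age, τ could rise with no change in survival. Large puncta also move, so selecting them leaves m above zero, while enlarging the radius introduces false matches.

Now start with N puncta, of which R relocate within the volume. Apparent gains are G + R and apparent losses are L + R. Their difference is G − L, so movement cancels. Daily stacks thus support net change:

1. Align the same volume by vessel shadows, and count in 3D with constant settings, initially accepting diameters of 0.5–5 µm.
2. Reject sessions with encroaching bone or shifted mean punctum brightness.
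3. Compute D = count/volume and 100 × (D₂ − D₁)/D₁, using three-day bins if necessary.
4. Inspect each field's trajectory, then pool with fields grouped by mouse.

Preserving identity requires much shorter intervals:

1. Record stacks 30 seconds apart for up to 30 minutes at each age.
2. Track in 3D with a starting movement threshold of 0.1 µm/s, verified against stationary jitter.
3. Report the fraction moving in a fixed window for small and large puncta, dividing them by a Gaussian mixture fit to diameters.
4. Give movers' speeds, plus path length and net displacement divided by movie duration.
5. Express splitting and merging each as 100 × events/(puncta × minutes).

Constrain the model with these quantities and leave lifetime undetermined. Most puncta stay still in a short movie, and daily m has not been measured, so extrapolation cannot reliably correct τ.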